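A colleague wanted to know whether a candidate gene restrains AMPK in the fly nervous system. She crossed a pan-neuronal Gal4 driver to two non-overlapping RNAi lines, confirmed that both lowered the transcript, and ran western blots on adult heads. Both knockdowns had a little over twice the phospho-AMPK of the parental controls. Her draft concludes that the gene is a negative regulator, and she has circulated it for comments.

Repeat the experiment with the same driver expressing a hairpin that has no fly target, and make those flies the reference. Neuronal hairpin expression can itself lift head phospho-AMPK about two- to threefold, enough to explain the whole result. Neither parental control expresses a hairpin, so neither can reveal this. Agreement between two hairpins argues against sequence-specific off-targets, but both could produce the same general response. Transcript measurements cannot separate these explanations either.

The revision should proceed as follows.

1. Choose a GFP or luciferase hairpin, matching background, vector, hairpin type and insertion site where possible. An empty landing site will not do, because it makes no hairpin.
2. Drive two or three further hairpins against genes with no expected AMPK connection to see how much lines vary. Retain the driver-only and undriven flies.
3. Raise every genotype together and run them on shared gels, probing for phospho-AMPK, total AMPK and a loading control.
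4. Divide the normalized non-targeting signal by the driver-only signal to estimate the artifact.
5. Divide each knockdown signal by the non-targeting signal to estimate the gene's contribution. Test this contrast directly and give its confidence interval. The draft's claim depends on this number.

If the knockdowns fall among the control hairpins, the blots do not support a specific role, though they do not rule one out. If they stand clearly higher, she should confirm with a mutant, tissue-specific CRISPR, or an RNAi-resistant rescue with the hairpin still expressed and UAS copy number matched.

She should take her threshold from her own controls. Evidence for the artifact is narrow, its mechanism is unsettled, and its rough size refers to tubulin-normalized signals, so phospho-to-total ratios may behave differently. For now, the draft should call the increase inconclusive.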